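Crosslinking probes are designed to reveal which RNAs a small molecule binds. A purification tag built into the probe can collect so much unrelated RNA that the real target is lost, probably through weak binding by the tag or linker. Users therefore do better to attach it after crosslinking.

Fluorescent tracers serve to report a peptide's binding to a protein. For unknown reasons, the dye can render the peptide insoluble, even when placed away from the residues that bind. A different peptide that tolerates the dye and occupies the same site can be used instead.

Both show that a detection aid can change its carrier's behaviour. Keep this in mind when submitting requests like the following.

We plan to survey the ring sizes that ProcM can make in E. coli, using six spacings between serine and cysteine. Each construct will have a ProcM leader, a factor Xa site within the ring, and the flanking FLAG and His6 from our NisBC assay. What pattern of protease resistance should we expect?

Possibly none above background. Like the probe and tracer, all six peptides meet their partner with labels attached, so a rejected label could be misread as six forbidden ring sizes.

For lanthipeptide synthetases, tags count as substrate. FLAG can work with NisBC yet block ring formation with ProcM, probably through its acidity. These tags are made with the peptide, so we advise exchanging one: the more neutral HA can rescue cyclization. Before ordering the series, compare HA/His6 and FLAG/His6 at your established spacing, including controls without ProcM. Build the rest with the pair that gives enzyme-dependent resistance.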